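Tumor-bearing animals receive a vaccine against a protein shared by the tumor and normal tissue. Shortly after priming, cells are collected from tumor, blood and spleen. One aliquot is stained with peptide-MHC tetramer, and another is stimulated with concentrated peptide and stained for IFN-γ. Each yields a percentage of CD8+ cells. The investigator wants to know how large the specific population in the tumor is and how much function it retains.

Let N be the true frequency of specific cells. Tetramer detects a fraction a, those with enough receptor density and affinity for stable binding. Stimulation detects a fraction b, those making any measurable IFN-γ. After background subtraction, the readings are T = aN and G = bN.

It follows that G/T = b/a. This equals the responding fraction b only when a is close to one. For newly primed, self-reactive cells in tumors, a can fall below b, because prolonged, abundant peptide triggers cells that cannot retain tetramer. Impairment can meanwhile reduce each cell's output without making it negative.

The interpretable quantity is therefore relative detection, T/G = a/b. Calculate it for matched tissues. A tumor value under one, with blood near one, suggests local tetramer undercounting. Since N cancels, the ratio cannot recover the total.

Function requires separate measurements. Titrate peptide tenfold, confirm a plateau, and divide each response by the top-dose response. Lower intermediate values indicate lower avidity. Also compare IFN-γ intensity, TNF-α and CD107a among responders across tissues.

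Support for a < b is limited, and high-affinity receptors or prolonged exhaustion may reverse it.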